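A branched, dividing brain cell that stains for NG2 is usually scored as a precursor of myelin-making cells. Yet dividing immune cells can carry NG2 too, and irradiation makes more of them divide, inflating treated counts most. A shared label can thus distort each experimental group by a different amount.

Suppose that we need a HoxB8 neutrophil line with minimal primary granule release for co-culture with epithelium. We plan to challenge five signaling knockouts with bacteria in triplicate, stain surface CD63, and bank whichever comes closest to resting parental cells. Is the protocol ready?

This choice also rests on one label, whose unintended sources may vary between groups. Primary granules correspond to the precursors, and other CD63-bearing vesicles to the immune cells. We could discard our best line because it still stains.

Revise the protocol first. Limited evidence shows that CD63 can stay near half its stimulated level with myeloperoxidase (MPO) release abolished, probably through those vesicles, and that the gap varies by pathway. Separately, kinase disruption can lower resting CD63, flattering a line that still responds.

1. Give every line unstimulated and stimulated wells with equal cell numbers.
2. Chill, spin, and assay supernatant MPO by ELISA, starting at 1:30 to 1:50.
3. Stain pellets for CD63 and viability, excluding lines with substantial death.
4. Subtract each line's own baseline, and compare its rise with the parental rise.
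5. Choose on MPO inhibition across at least three independent experiments.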